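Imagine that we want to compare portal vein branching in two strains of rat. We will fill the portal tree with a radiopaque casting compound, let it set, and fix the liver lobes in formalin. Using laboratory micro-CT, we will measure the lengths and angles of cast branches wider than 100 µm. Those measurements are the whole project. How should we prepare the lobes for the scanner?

Scan the fixed lobes as they are, and pick out the cast by its brightness in the usual way.

Some of you will remember that liver can be awkward. That happens when we need fine detail in the unstained tissue itself. An unoptimized paraffin scan then shows only coarse architecture, while freeze-dried liver, judged on looks, shows sinusoids and some nuclei. Labs have had differing success, so for that job you would check an optimized paraffin pilot against a stained section before deciding to dry anything.

But look at what we are measuring today. Our vessels contain a compound that absorbs X-rays far more strongly than liver does. The surrounding tissue can be a featureless gray and we lose nothing. Drying would add days of work, and the shrinkage could distort the very lengths and angles we want.

So here is the procedure. First, seal each lobe in a plastic tube, keeping it moist and supporting it with foam so that it cannot move or be squashed. Second, choose a voxel size that puts several voxels across the smallest branch of interest. About 20 µm will do for ours. Third, set the voltage and filter so that the beam penetrates the thickest part of the cast, and use the same settings for both strains.

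Fourth, reconstruct the volume and place a threshold between the tissue and cast intensities. Fifth, lay that selection over the original slices and look for bubbles or incomplete filling, as you would with any cast. Sixth, reduce the tree to centerlines, mark the junctions, and record lengths and angles for branches above our cutoff. Finally, summarize the values for each animal before comparing strains.

The cast supplies all the contrast this question needs, so we go ahead with the ordinary scan.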